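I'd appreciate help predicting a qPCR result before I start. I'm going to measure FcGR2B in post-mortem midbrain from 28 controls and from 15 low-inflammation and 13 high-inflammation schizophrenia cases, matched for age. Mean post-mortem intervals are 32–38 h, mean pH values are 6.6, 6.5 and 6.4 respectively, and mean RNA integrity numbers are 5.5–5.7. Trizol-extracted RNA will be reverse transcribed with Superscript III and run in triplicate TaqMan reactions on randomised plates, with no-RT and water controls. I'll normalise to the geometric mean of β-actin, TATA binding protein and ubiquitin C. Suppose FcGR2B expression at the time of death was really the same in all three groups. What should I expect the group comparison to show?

TaqMan assays amplify short stretches of cDNA, usually around 60–150 bases, so they work well on partly fragmented RNA with integrity numbers of 5–6. Degradation reduces the usable template for both the target and the reference genes, and dividing by the geometric mean of three references cancels much of that loss, along with differences in input and reverse transcription. A false group difference requires both that RNA condition differs between groups and that FcGR2B responds differently from the references.

The pH trend is the feature to weigh, since it runs in the same order as your groups and low brain pH often accompanies poorer RNA. However, the whole spread is only 0.2 units, comparable to ordinary variation among donors within a group. Your more direct measure of damage, the integrity number, is practically identical at 5.5–5.7, and a few hours' difference in post-mortem interval is small against 32–38 h. Brain pH also largely reflects the period before death, and any effect of that period on transcription is already covered by your assumption of equal expression at death. What remains is selective decay after death, and groups this similar leave little room for it. I would expect any residual bias to be well below the variation between donors. Plate randomisation keeps run effects from lining up with diagnosis.

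You should therefore expect similar normalised FcGR2B in all three groups, with fold changes near 1, broadly overlapping values and no significant group effect, apart from the usual 5% chance of a false positive. The means will not be identical. As a rough illustration, a between-donor SD of 0.7 cycles would make chance differences of 10–20% unremarkable with groups of 28, 15 and 13. A large rise in the high-inflammation group, such as twofold, would not be an expected product of these differences in tissue quality.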